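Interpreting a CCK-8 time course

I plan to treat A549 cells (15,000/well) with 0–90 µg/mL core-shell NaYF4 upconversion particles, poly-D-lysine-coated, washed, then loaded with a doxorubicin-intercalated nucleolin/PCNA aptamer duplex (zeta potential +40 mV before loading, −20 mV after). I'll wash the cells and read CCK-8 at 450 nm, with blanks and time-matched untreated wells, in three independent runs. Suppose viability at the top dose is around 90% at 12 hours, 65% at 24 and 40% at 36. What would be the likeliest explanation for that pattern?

The particles carry a potent drug, but the supporting materials also need examining. Poly-D-lysine damages membranes and resists proteases, so the carrier could contribute toxicity. However, washing removes free polymer, and the reversal from +40 to −20 mV indicates that DNA masks much of the remaining charge. A coating of a few percent by mass would supply roughly 1–5 µg/mL of bound polymer. Substantial membrane damage should also appear within hours, whereas the signal is still 90% at 12 hours. Nucleases could uncover the polymer later, and NaYF4 can slowly release fluoride and lanthanide ions, but these are unlikely to explain a 60% deficit at this dose.

The duplex holds doxorubicin reversibly, so dilution, serum nucleases and intracellular digestion will all release it. An illustrative loading of 0.1–1% by mass gives roughly 0.2–2 µM at the top dose, a range that can inhibit A549 cells. Uptake, release, topoisomerase II poisoning and the ensuing arrest or apoptosis naturally take a day or more. Doxorubicin does absorb at 450 nm, and particles scatter light, but washing leaves little of either, and any residue would raise apparent viability.

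The readout also depends on the untreated cells, which double roughly daily. Complete growth arrest alone could give about 35% of the control signal at 36 hours, so 40% viability need not mean that 60% of the cells died.

The likeliest explanation is therefore progressive doxorubicin delivery, causing growth arrest and probably some delayed death, with a minor contribution from the carrier. The pattern does not establish nucleolin targeting or PCNA inhibition. Drug-free duplex-coated particles, a scrambled duplex and matched free doxorubicin would separate those contributions. Bare poly-D-lysine particles would be a poorer comparator because their exposed charge would exaggerate carrier toxicity.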